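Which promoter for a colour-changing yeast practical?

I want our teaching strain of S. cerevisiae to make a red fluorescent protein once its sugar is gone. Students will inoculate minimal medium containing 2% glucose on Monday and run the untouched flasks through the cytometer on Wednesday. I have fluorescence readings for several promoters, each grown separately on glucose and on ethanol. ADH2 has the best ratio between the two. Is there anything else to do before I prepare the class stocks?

Best answer: Follow your candidates through one continuous Monday-to-Wednesday glucose culture, and choose from that. Yeast living on their own ethanol after the diauxic shift behave differently from yeast raised on ethanol. In minimal medium, ADH2 can be around thirty times weaker than your ethanol reading suggests, possibly because it starts when protein synthesis is already limited.

For a Wednesday readout, try SSA1 first. It rises across the shift and peaks at about two days, whereas HXT7 peaks at about one. Evidence for SSA1 is limited, so rehearse the practical:

1. Integrate SSA1, HXT7, ADH2 and TEF1 reporters at the same locus with the same terminator.
2. Grow them beside a nonfluorescent strain in the class medium, buffered with 100 mM MES.
3. Sample early, every four hours around the shift, and on to Wednesday, assaying glucose and ethanol.
4. Read 5,000 to 10,000 cells immediately. From mean fluorescence and scatter, calculate N = FL / sqrt(FSC × SSC), then 100 × (N / Nref − 1), with the nonfluorescent strain as Nref.

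Keep whichever starts dim and finishes bright, remembering that stress can switch SSA1 on early.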